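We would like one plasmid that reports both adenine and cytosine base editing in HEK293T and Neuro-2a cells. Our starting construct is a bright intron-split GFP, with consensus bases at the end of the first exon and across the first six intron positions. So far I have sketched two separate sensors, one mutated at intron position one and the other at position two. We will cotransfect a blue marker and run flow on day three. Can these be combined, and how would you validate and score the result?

Taking green cells from either sketched sensor as edited would greatly overstate editing. With consensus flanks, each single mutant should give a substantial positive population without editor, possibly approaching the parent's. The flanks probably sustain U1 pairing, and high plasmid copy number lets imperfect splicing cross the gate. You need an off state with two hits, which also lets you combine the sensors.

1. Check the last exon base, the donor dinucleotide and intron positions three to six in every design. Any flank change made to accommodate a guide counts too.

2. Classify the combinations. One donor change with intact flanks stays on. Two donor changes, or one plus an altered flank, turn it off. Altering both flanks can silence even a canonical donor.

3. Mutate both donor bases and keep the flanks. Choose substitutions so that the adenine editor repairs position one and the cytosine editor repairs position two. Either edit leaves a tolerated single defect, so neither has to restore the canonical donor.

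4. Clone several candidate off states and each expected product. Transfect them without editor into both cell lines, including the parent and your blue marker. Keep only sets with background-level off states and strong on states.

5. Calculate editing signal as percent positive with editor divided by percent positive for the matching cloned on state, using identical gates. Give intensity as well, because the percentage can saturate.

6. Confirm that your guide with nickase or nuclease alone produces no signal. Sequence the edited reporters, then clone and test any bystander products, since changes in the adjacent exon can destroy fluorescence.

Do not skip step four, because these rules rest on one overexpressed intron in two cell lines. They do not establish equal brightness, normal splicing or the junction used, which need intensity and RNA measurements. Weak donors and endogenous genes require their own testing.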